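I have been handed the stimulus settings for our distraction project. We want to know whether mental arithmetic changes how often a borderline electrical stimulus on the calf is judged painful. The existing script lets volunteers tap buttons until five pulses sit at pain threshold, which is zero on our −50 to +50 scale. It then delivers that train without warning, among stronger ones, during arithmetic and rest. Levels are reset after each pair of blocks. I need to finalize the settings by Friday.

First I must weaken the probe and pilot it in the real task, because self-chosen levels can hurt considerably more when imposed. I'll calibrate five pulses to −5 or lower and deliver at most three. Even then, roughly three quarters might hurt, and I want half across conditions. If there are too many, I'll try two pulses or −10 and pilot again, since neither is proven and the calf may behave differently. Resetting levels won't remove the bias. If currents and ratings both climb, I'll suspect that the resets are overshooting.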